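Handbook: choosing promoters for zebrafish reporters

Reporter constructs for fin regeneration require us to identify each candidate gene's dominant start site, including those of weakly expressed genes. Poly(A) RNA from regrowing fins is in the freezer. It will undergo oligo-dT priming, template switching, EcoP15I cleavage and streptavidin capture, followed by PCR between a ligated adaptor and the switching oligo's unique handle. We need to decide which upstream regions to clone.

1. Specify 5′ biotin-TEG on the oligo-dT primer in addition to the switching oligo. Otherwise, primer-containing byproducts can consume the reads needed to locate weak start sites.
2. Keep the handle exclusive to the switching oligo. Tail fragments will now bind streptavidin, so PCR must do the selecting.
3. Search an unfiltered trial run for both orientations of the primer and record the matching fraction. The benefit is thinly documented and unquantified.
4. Clone upstream of each gene's strongest reproducible peak, because a few scattered tags can point to the wrong promoter.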